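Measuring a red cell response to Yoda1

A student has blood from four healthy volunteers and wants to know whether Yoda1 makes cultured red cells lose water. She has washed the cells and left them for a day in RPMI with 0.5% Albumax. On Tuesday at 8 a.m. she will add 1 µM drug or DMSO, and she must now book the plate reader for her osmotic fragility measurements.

Most people would book it for mid-morning, reasoning that a drug that works within 30 minutes in saline needs only a little longer in medium. Yet her curves will probably still coincide at 11 a.m. In RPMI/Albumax, this dose needs about 6 hours to produce detectable dehydration. The likely, though unproven, reason is that RPMI's 0.42 mM calcium limits potassium loss through the Gardos channel.

She should keep the cultures at 37 °C and sample both arms at 8:30 a.m., 11 a.m., 2 p.m. and 8 a.m. on Wednesday. She should also treat an aliquot for 30 minutes with 1 µM Yoda1 in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, alongside its own DMSO control.

For each curve, she finds the tonicity giving half-maximal lysis and subtracts the matching DMSO value. A negative difference in saline shows that the drug works, even while the cultures show nothing. The six-hour estimate has little replication behind it, so she should add intermediate samples once she has bracketed the onset.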